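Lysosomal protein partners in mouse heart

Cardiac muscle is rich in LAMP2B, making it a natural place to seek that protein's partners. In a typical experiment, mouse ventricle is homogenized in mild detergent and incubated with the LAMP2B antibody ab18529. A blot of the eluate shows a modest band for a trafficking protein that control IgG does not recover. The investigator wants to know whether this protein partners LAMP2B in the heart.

A partner can be assigned only after the captured isoforms are known. LAMP2 isoforms have related tails, and ab18529 can collect a substantial amount of LAMP2A, whose associates include CD63 and Alix. An IgG control cannot reveal this, because the unwanted capture depends on the test antibody. The evidence is qualitative and comes from a single human line, so mouse tissue needs its own check.

Precipitate equal portions of homogenate with anti-LAMP2B, anti-LAMP2A, pan-LAMP2 and matched IgG, using antibodies that recognize the mouse proteins. Blot each eluate for both isoforms, CD63, Alix and the candidate. The essential reading is whether LAMP2A appears in the anti-LAMP2B eluate.

If it does, repeat the precipitation from tissue or cardiac cells in which exon 9A has been disrupted, verifying that the input retains LAMP2B and the candidate. A LAMP2B partner should survive removal of LAMP2A and vanish on removal of LAMP2B. A band lost with LAMP2A depends on that isoform. Where only wild-type animals are available, leave proteins shared by the two pulldowns unassigned.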